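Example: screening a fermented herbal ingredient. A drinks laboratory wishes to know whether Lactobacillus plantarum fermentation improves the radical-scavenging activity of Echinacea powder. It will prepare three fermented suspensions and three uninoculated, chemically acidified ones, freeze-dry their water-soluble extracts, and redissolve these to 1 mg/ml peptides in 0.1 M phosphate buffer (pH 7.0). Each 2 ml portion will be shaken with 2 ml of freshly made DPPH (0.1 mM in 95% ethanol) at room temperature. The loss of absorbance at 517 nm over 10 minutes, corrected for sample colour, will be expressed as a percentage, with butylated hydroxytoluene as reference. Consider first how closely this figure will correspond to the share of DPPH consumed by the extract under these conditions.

Let's write down what is in the tube: 50 μM DPPH in roughly half ethanol and half buffer, giving a starting absorbance of about 0.5. We want to know what could change that absorbance besides reaction with the extract.

First, DPPH can fade by itself, and subtracting sample colour would not remove that loss. Light, water and pH all affect its stability. But the reagent is fresh, the buffer is neutral and we wait only ten minutes. Away from strong light, we would expect roughly a few percent at most, far too little to imitate substantial scavenging. A tube of DPPH with buffer alone shows the amount.

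Next, does the colour correction really cancel the background? Ethanol can throw polysaccharides or phosphate out of solution, and haze would hide some bleaching. An unmatched absorbance of 0.05 would cost us about ten percentage points. However, the proper colour blank is the same buffered extract mixed with 95% ethanol and read at the same time, so it shares any slight haze, and the remaining error should be small. A visibly cloudy mixture would need clearing first.

Finally, reduced DPPH is not perfectly transparent at 517 nm, and the blank contains none of it. Complete consumption may therefore read as roughly 90 to 95%. That is a small proportional underestimate shared by both kinds of extract.

We should therefore expect the figure to track the share of DPPH consumed closely, generally within several percentage points, taking the starting value as unreacted DPPH at the same dilution. Each tube holds only 0.2 μmol of radical, so if both extracts reach the ceiling, the consumption is real and we dilute them equally to compare them. Butylated hydroxytoluene serves as a positive reference, and its slower reaction does not enter the extracts' percentages.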